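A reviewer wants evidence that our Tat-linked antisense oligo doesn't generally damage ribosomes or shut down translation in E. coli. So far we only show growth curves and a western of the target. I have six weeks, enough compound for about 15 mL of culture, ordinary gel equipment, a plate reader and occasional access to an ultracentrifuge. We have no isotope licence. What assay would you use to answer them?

I'd use puromycin labelling, read on an anti-puromycin western. It measures global translation without isotopes and works with 200 µL cultures.

Compare untreated cells, your oligo at the working dose and twice that, and a scrambled conjugate, using your usual treatment time. Include chloramphenicol pretreatment as the shutdown control, plus a lane without puromycin. Three biological replicates will use under 2 mL of your allowance.

E. coli takes up puromycin poorly, so first try about 50 to 250 µg/mL for ten minutes on untreated cells and choose a subsaturating dose. Normalise whole-lane signal to total protein, and blot your target from the same samples to show knockdown while translation continues.

Tat could increase puromycin uptake and mask inhibition, so also induce an unrelated reporter, such as GFP or LacZ, after treatment and follow its accumulation per OD in the plate reader. That is also your fallback if labelling is weak.

For ribosome damage, check that 23S and 16S rRNA are intact on a gel, beside untreated and scrambled controls. Lyse with 0.5 mg/mL lysozyme in TE for five minutes at room temperature, then add guanidinium buffer and column-purify. Avoid hot formamide extraction (RNAsnap), which can shift both bands after Tat-PNA treatment despite column cleanup, and might mimic damage with your conjugate too.

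If the reviewer explicitly wants ribosome profiles, spend 10 mL on one rapidly chilled culture and run a 10 to 40% sucrose gradient, about 2.5 hours at 35,000 rpm in an SW41, beside an untreated control. Practise at that scale first, since you'll only have one attempt.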